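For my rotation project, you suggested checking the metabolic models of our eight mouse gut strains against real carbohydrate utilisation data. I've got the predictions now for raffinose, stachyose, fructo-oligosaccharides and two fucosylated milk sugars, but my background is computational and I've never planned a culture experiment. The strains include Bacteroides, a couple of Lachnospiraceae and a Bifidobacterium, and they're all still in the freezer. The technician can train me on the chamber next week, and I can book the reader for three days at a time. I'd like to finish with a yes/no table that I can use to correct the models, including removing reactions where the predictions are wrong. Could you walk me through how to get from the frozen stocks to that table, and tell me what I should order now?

Grow each strain on each sugar as its only added carbohydrate, in two media, since a medium can hide oligosaccharide use even when glucose growth is good. Order the five sugars (high purity, since contaminating monosaccharides give false positives), ingredients for YCFA (including haemin and vitamins) and a second sugar-free medium, TLC supplies, lactose and fucose standards, syringe filters, 96-well plates and seals.

Pre-reduce media and plastics for two days. Streak the stocks anaerobically, confirm identities by 16S, and check that everything grows in both media with glucose (lactose may suit the Bifidobacterium better).

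Dilute overnight cultures 1:100 into 200 µL with 0.5% filter-sterilised sugar, including no-sugar, glucose and uninoculated controls. Duplicates fill two plates per medium. Read OD600 anaerobically at 37°C for 48 to 72 hours, and repeat with three independent cultures.

Score yes for a reproducible 0.1 to 0.2 above no-sugar in either medium, with sugar loss on TLC. Leave growth-only negatives "unclear". Before deleting reactions, confirm the sugar remains in both media while a known user consumes it. Check transporters first, because enzymes often serve several sugars. For 2′-fucosyllactose negatives, a GH95 fucosidase suggests a medium problem mainly if it's predicted to be secreted or a fucosyllactose transporter is present.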